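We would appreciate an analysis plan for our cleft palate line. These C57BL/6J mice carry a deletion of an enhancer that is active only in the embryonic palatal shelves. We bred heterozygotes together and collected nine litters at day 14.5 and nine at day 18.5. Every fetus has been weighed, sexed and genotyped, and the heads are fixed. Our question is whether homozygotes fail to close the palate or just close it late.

You can answer this with the litters you have. Before relying on littermates, I ask whether the mutation could change conditions for the whole pregnancy. That can happen with genes governing hormone exposure in the uterus or placenta, where even wild-type fetuses may lag and separate wild-type matings are needed to reveal it. Your enhancer works only in the embryo's palate, so that concern does not apply.

1. Code the heads and score shelf elevation, contact and fusion without knowing genotype.
2. At each age, compare homozygotes and heterozygotes separately with their wild-type littermates. Use a logistic model for open versus closed palates, with a random litter effect. If a group has no events, use an exact test stratified by litter.
3. Plot the day 14.5 scores against body weight, since closure is still under way and smaller fetuses may be behind.
4. Let day 18.5 decide the question. Palates still open then indicate failed closure. An early excess that disappears indicates delay, provided homozygotes still make up about a quarter of the fetuses.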